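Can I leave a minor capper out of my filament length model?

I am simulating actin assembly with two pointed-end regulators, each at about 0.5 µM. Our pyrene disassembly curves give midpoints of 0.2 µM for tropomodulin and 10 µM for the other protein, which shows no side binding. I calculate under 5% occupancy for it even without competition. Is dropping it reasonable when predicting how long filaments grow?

Keep it until you have measured its effect on growth. Your occupancy calculation treats 10 µM as a dissociation constant, and excluding side binding does not justify that. A capper can obstruct addition at concentrations around two orders of magnitude below those that slow loss. If your growth midpoint were 0.1 µM, then 0.5 µM would deliver over 80% of its maximal effect when acting alone.

Preincubate each regulator with 0.8 µM F-actin and 8 nM capping protein. Cover low nanomolar through micromolar doses, since a series centered on 10 µM could be saturated throughout. Add 2 µM actin monomers, 8% pyrene-labeled, in polymerization buffer. Express initial slopes relative to seeds without regulator, then fit r = 1 − A·c/(K + c), where c is dose, A is maximal inhibition and K is an apparent dissociation constant.

Use these fits for growing ends in your model, and your existing curves for shrinking ends. Don't just divide by 100, because the discrepancy is documented for only one family in vitro. If yours also barely inhibits growth at 0.5 µM, omitting it becomes much easier to defend.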